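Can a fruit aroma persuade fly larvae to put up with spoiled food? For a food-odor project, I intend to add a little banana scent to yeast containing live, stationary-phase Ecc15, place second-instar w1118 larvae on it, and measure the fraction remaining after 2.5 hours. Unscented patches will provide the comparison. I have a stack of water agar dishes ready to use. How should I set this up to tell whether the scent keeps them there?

Swap the water agar for LB or apple agar first. On those surfaces, larvae quickly abandon yeast carrying live Ecc15. On water agar they stay anyway, which leaves your scent no escape to suppress and could make it look successful if you saw only the scented patches. Check this by putting unscented contaminated yeast and clean yeast on both LB and your current dishes for 2.5 hours. Then test the aroma on LB, and credit it with holding larvae only if they leave the unscented contaminated food and stay on the clean food.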